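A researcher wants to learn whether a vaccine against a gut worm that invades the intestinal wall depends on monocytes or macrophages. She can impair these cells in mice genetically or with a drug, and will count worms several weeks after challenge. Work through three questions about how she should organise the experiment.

1. Most people would start by crossing deficiency with vaccination. How can that fail?

A group may die before counting. After 200 H. polygyrus larvae, adjuvant-only C57BL/6 CCR2 knockouts are lost with intestinal bleeding at days 7–9, making the interaction untestable. Knockouts vaccinated with secreted antigens in alum survive and clear luminal worms. In other systems, such loss is a risk to check.

2. What should she do before committing her animals?

She should try the planned dose in a few vaccinated and adjuvant-only deficient mice beside co-housed normal littermates, adding uninfected treated mice if she uses a drug. For H. polygyrus, she should monitor for 14 days with humane endpoints, concentrating on days 6–10.

3. Which comparison should she then make?

If everyone stays well, she keeps four monitored groups. If only unvaccinated deficient mice sicken, she compares the vaccinated groups, with normal adjuvant controls verifying challenge. If vaccinated mice also sicken, as they can with clodronate, she tries earlier sampling for establishment or pilots a lower dose. In every case, she reports survival alongside burdens.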